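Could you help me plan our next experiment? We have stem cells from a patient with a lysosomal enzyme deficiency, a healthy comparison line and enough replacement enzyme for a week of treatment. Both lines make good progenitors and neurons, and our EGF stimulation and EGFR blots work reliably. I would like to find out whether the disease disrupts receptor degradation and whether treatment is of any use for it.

The usual EGFR time course can look normal while another receptor goes undegraded, concealing both the disease effect and its correction. Add CAR, a receptor internalized through lipid rafts, and trigger it with recombinant canine adenovirus type 2 fiber knob. Follow both in healthy, patient and treated neurons, since progenitors may show nothing wrong. Choose times that give clear loss in healthy neurons, and compare actin-normalized percent remaining for each receptor separately. If only one persists, the defect is cargo-selective, and that is where to look for rescue. Evidence across diseases is thin, so claim only what you test.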